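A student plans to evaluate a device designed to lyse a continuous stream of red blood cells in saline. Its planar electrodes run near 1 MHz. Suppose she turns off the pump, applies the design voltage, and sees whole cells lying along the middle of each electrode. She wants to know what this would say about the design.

*Would this show that the device fails?*

No. Stationary cells can persist there in chips that lyse flowing cells, though the evidence is sparse.

*What would be a fair test?*

She should pump continuously and compare the two ends for about 20 seconds under power, staying well below 55 °C. Cells should keep entering, disappear from the outlet, and return once the power is off.

*What if moving cells survive too?*

Faster flow demands more voltage, so she should try lower speeds and higher voltages, then accept or reject the design on those flowing runs.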